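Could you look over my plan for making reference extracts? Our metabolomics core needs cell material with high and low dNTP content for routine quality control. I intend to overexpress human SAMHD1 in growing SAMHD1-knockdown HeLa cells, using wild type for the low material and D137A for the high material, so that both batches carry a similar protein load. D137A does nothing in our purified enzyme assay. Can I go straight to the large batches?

Make the high material with D207N instead, and run a small batch first. D207N disables the catalytic site. D137A impairs allosteric activation, and an overexpressed regulatory mutant can still consume dNTPs in dividing cells even when the purified protein looks inactive. Your high reference could end up intermediate, narrowing the range you wanted.

For the pilot, prepare empty vector, wild type, D137A and D207N in several independent transfections, and check that the three proteins are expressed equally. For each nucleotide, calculate R = (empty vector − mutant) / (empty vector − wild type). This gives the share of wild-type depletion that a mutant retains, though it does not measure catalytic rate. Scale up D207N once you have confirmed that its R is near zero and a polymerase incorporation assay agrees with your mass spectrometry ranking.

D137A might make a useful middle reference, but assign its value by measurement. Reports from different groups are mixed, and there is no dependable effect size to borrow for HeLa cells.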